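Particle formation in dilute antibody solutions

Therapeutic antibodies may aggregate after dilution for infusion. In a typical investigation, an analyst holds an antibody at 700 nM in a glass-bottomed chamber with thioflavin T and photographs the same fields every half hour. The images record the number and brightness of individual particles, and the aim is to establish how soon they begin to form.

A dye present during assembly can alter it, so concentrations borrowed from endpoint staining need testing. Dilute p53, for example, tolerates 1 µM thioflavin T but aggregates less at 10 µM. Antibodies may differ. Taking 1 µM as a provisional choice, incubate the most dilute sample that aggregates with 0, 0.5, 1, 5 and 10 µM dye. Finally, adjust all samples to one dye concentration, making staining comparable. Adopt the smallest amount that allows live detection while leaving particle number, area and intensity the same as after growth without dye.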